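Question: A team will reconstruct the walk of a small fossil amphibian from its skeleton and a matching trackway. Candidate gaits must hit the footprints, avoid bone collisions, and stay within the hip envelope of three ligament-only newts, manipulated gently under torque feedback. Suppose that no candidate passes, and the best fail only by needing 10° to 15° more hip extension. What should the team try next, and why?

Model answer: One criterion differs from the others, because it borrows an absolute limit from a tiny sample. The largest value in such a sample often falls below the next individual's, and gentle testing may lower all the values together. A filter built on it can reject true cases.

Here the three newts might not even enclose the walking of a fourth newt. The empty result could thus mislead the team into dismissing the trackmaker, or inventing an unusual posture.

Living motion can lie outside a ligament-only envelope. Salamander hips can extend about 20° further in routine walking than in cadaver tests, with cadavers differing by upwards of 40°. This is thinly documented and unexplained, and supplies no ready-made tolerance for a fossil.

The team should first compare the shortfall with the spread among its newts, remembering that agreement among them would not reveal undersampling common to all three. It should repeat the search with widened limits, retain the ban on collisions and disarticulation, and report both searches. Above all, it should record live newts walking, ideally with biplanar X-rays, and test on the fossil the poses that they actually use. Until then, the near misses are neither excluded nor confirmed.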